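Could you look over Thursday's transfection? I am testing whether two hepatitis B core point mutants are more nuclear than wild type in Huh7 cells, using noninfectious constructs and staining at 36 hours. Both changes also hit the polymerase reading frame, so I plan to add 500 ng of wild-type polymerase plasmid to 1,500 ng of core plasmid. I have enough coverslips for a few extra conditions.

Cut the polymerase to 180 ng, keep core at 1,500 ng, and add 320 ng empty vector. Your 1:3 mix could blunt the phenotype, because surplus polymerase favors cytoplasmic core. Aim below 1:5 by mass. That is only a working guide, so spend your spare coverslips on polymerase-free controls and go lower if they look more nuclear.

At 36 hours, wild type may already show plenty of nuclear staining. Judge both mutants against your own wild-type wells, dosed, fixed and stained identically, and run a blot to verify similar expression.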